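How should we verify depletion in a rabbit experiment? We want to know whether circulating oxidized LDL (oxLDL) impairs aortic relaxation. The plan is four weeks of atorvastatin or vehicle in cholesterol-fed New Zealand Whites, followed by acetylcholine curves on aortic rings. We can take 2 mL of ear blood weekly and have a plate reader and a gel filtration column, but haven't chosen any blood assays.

Best answer: Your treatment is aimed at the number of carriers, whereas your question is about damage that they carry. Exposure is the number multiplied by the damage on each. Those factors can move in opposite directions, so neither is enough alone.

If oxidation per particle rose in your rabbits, LDL cholesterol would understate the remaining exposure, and persistently poor relaxation would seem to acquit oxLDL. Short courses of 4-aminopyrazolopyrimidine in wild-type mice can halve LDL yet almost double its oxidation, leaving total oxLDL about where it was. That rests on little evidence and is unexplained. A statin increases clearance, whereas that drug blocks secretion, so yours may behave quite differently. You'll have to measure it.

Make oxLDL per mL of plasma your criterion, and use cholesterol only to show drug action. Add EDTA and antioxidants at every bleed. Run equal volumes in immunoassays for oxidized phospholipid (antibody E06) and rabbit apoB, with native and oxidized LDL standards. Decide beforehand what decrease would exceed assay noise and control variation.

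As a cross-check, isolate LDL on your column and measure lipid hydroperoxides at equal protein concentrations. Multiply that value by LDL concentration, both relative to vehicle. If the product stays near 1 and E06 per mL agrees, add a treatment against oxidation itself, with its own control group, before committing animals to the ring experiments.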